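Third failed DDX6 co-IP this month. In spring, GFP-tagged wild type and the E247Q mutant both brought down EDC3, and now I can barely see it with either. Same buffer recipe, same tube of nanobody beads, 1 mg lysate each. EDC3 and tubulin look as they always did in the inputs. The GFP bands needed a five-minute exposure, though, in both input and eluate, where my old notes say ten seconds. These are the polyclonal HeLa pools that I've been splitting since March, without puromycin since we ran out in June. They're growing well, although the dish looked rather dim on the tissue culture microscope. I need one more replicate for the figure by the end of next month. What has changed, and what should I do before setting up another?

Your pools have most likely lost expression without puromycin, through silencing or overgrowth by low expressers. The thirtyfold longer GFP exposure, dim cells and normal EDC3 input all point to too little bait.

Thaw the earliest vials of both pools and restore puromycin at your original dose (typically 1 to 2 µg/mL for HeLa) once they recover. Without frozen stocks, sort for matched GFP levels or reselect for one to two weeks. Flow cytometry against parental cells will show whether a bright population remains to rescue. If it doesn't, remake the pools now, allowing three to four weeks.

Order puromycin today. Before another IP, confirm that both inputs give GFP bands at around ten seconds, ideally beside a spring lysate, and freeze several vials of the good cells.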